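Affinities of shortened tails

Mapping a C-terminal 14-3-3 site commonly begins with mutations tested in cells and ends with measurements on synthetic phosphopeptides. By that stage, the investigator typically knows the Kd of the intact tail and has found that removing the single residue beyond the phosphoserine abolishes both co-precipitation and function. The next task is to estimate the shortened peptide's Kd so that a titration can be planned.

Base the estimate on the intact peptide, multiplying its Kd by roughly 3 to 25. This range has narrow support, so test it with protein from 1 nM to about 100 µM. Predicting no binding would overlook the fact that the deletion can also impair phosphorylation. Cells reveal the two defects multiplied together, while a synthetic phosphopeptide reveals only the change in affinity and may even outbind a functional native relative. Assess the other defect independently, using a brief kinase reaction and a phosphate-affinity gel of the cellular protein.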